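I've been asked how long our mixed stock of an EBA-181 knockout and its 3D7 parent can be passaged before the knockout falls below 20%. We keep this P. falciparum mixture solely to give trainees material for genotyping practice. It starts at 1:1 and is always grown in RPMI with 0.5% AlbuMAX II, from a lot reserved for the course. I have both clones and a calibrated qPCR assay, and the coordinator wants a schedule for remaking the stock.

This comes down to the cost of losing an invasion ligand, so do I need a serum arm? Such a cost can be faint in AlbuMAX and large in human serum. If I wanted to say how much the gene matters to the parasite, I would adapt both lines to each medium and compete them in both.

But this stock spends its whole life in one lot of AlbuMAX, and my prediction concerns only that flask. A serum estimate couldn't change the schedule. The ordinary competition in the course medium is the right experiment.

I'll mix synchronized rings 1:1 in replicate wells, feed and dilute them as we do the stock, and sample at mixing and every cycle for eight cycles. For each well, I'll regress ln[p/(1−p)] on cycle number, where p is the knockout fraction, and take s as minus the slope. If s is positive, falling from 50% to 20% takes ln(4)/s cycles. I'll schedule fresh mixtures somewhat sooner, since red cell batches vary.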